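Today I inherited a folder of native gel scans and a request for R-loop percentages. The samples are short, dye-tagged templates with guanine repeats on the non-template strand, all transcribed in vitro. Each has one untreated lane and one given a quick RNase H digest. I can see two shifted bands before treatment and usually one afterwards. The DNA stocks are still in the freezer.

That leftover band could still be R-loop. A displaced strand folded into a quadruplex, particularly with short loops, can hinder mild digestion, so subtraction would shortchange some templates more than others. I'll add both shifts in the untreated lane and divide by its total DNA signal.

First I need their identities. Swapping GTP for ITP plus GMP should erase both, 7-deaza-GTP plus GMP should erase only the slower, and quadruplex-only DNA should run well below them. Other labs' findings are mixed, so I'll also time digestion at 25 °C and 37 °C.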